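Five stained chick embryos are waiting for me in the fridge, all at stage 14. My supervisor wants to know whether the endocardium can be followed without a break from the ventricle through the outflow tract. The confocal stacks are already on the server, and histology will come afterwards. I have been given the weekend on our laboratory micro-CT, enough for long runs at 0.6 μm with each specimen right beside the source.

That position worries me, because radiant heat could blur and distort such a thin lining. Settling beforehand won't stop the heating, and software won't undo the distortion. I'll jacket each straw with a few layers of reflective Mylar over the embryo, checking that it turns unobstructed. Inside, just-melted cocoa butter will set around the tissue. Though crystalline, it gives a featureless background at this scale, so I'll segment by brightness first. The case for the jacket is only qualitative, so I'll try one spare with it on, then off.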